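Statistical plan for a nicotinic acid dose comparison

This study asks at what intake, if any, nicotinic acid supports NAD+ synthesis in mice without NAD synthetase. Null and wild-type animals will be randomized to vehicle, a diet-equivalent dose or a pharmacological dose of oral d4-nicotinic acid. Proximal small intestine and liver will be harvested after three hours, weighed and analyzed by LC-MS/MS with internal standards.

Efficacy will be judged by growth of the whole NAD+ pool, with no requirement for deuterium incorporation. This is because BST1 can exchange the ring of d4-nicotinic acid riboside (NAR) for resident nicotinamide. The nicotinamide riboside (NR) produced bypasses the synthetase and forms NAD+ that a label-only analysis would overlook.

Isotopologues M+0 to M+4 will be corrected for natural abundance and expressed in nmol/g. For every genotype, organ and dose, we will subtract the matching vehicle mean from the treated mean for total, M+0 and labeled NAD+, reporting 95% confidence intervals.

Where the total increases, we will classify the route using NAR, NR and nicotinamide isotopologues from the same samples:

- Predominantly M+3 gains will indicate ring retention, provided nicotinamide remains largely unlabeled.
- Predominantly M+0 gains with elevated labeled NAR and unlabeled NR will support exchange.
- Other M+0 gains will be recorded as unresolved, since NAD+ consumption may have fallen.

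Support for the bypass is slim and comes from heavily dosed intestine, so liver and low-dose results will be assessed independently. Attribution to BST1 will await a double knockout.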